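How much of a result belongs to the handle on the molecule? A peptide carrying the common FLAG tag can escape modification by a ring-forming enzyme that accepts it with another tag. The enzyme looks inactive, possibly just because FLAG is densely charged.

Probes that crosslink to RNA can go wrong in the opposite way. Give one a capture tag beforehand and it gathers irrelevant RNA, probably through weak binding by the tag or linker, obscuring its real target. In each case the handle takes part in the experiment.

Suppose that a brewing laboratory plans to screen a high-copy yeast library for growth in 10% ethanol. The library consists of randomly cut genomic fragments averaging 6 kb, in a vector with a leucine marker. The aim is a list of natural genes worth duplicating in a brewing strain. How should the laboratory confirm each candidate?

Random joining can attach material to a protein just as deliberate labelling does, with the same scope for changing its contacts. A fragment ending within a gene lets translation continue into the vector, supplying an accidental handle. If that causes the tolerance, duplicating the natural gene could achieve nothing.

In suppressor screens, such altered ends can produce rescue, and a C-terminally tagged subclone can repeat it, falsely confirming a benefit from extra copies. Ethanol screens warrant the same suspicion, and choosing a gentler tag wouldn't settle it. Sequence both junctions of every hit, translating any reading frame that crosses one to its first stop. Clone each candidate full-length and untagged, with its own promoter and 3′ UTR, in the same vector. Compare it with the library plasmid and empty vector on the same ethanol plates, and shortlist it if it protects comparably.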